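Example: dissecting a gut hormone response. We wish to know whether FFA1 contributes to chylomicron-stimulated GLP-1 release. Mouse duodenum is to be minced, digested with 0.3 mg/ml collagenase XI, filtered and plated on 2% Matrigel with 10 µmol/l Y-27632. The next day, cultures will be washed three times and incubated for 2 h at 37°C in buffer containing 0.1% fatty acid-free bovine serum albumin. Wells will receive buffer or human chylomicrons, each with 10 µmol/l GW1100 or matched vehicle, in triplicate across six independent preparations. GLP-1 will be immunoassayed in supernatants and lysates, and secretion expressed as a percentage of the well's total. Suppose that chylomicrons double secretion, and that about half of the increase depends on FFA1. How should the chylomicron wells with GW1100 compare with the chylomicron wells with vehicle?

Fatty acids released from chylomicron triglyceride can activate FFA1 on L cells, which signals through Gq to raise calcium and trigger GLP-1 release. GW1100 antagonises this receptor, so it should remove the FFA1-dependent part of the response while leaving other routes working. Expressing secretion as a percentage of total content corrects for the varying number of L cells in each well.

GW1100 is lipophilic, so some will associate with albumin and chylomicrons. However, 10 µmol/l is roughly ten times its half-maximal inhibitory concentration in cell assays, and 0.1% albumin is low, so substantial blockade is a reasonable expectation. Any shortfall would make the reduction somewhat smaller without changing its direction.

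Set secretion in buffer with vehicle to 1. Chylomicrons raise it to 2, and half of that one-unit increase depends on FFA1. Blocking the receptor therefore removes about 0.5, leaving about 1.5. If basal release were 4% of content, for example, chylomicrons would give 8% with vehicle and about 6% with GW1100. Buffer wells with GW1100 should stay near basal, since little fatty acid is present. Average the triplicates and compare the increments over each matching buffer condition, paired across the six preparations.

The chylomicron wells with GW1100 should secrete about 25% less GLP-1 than those with vehicle, while remaining about 50% above baseline.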